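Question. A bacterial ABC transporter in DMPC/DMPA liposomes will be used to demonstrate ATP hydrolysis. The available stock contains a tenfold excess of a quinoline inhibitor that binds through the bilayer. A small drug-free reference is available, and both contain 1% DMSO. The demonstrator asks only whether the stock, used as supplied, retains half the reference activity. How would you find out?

Model answer. Solvent effects are the obvious concern, but DMSO is equal in both samples.

More interestingly, the agent must cross a barrier, and hindered delivery makes potent agents look feeble. An oily insecticide can seem inactive on psyllids without surfactant, probably because little passes their waxy coat. Similarly, this kind of inhibitor can require a 300-fold excess in DMPC/DMPA against tenfold in POPE/POPG, possibly because it penetrates poorly.

Such masking may well occur here, but it misleads only someone inferring potency beyond these liposomes. The demonstrator will use exactly this stock, and its activity is real whatever the reason.

Assay stock and reference in triplicate under demonstration conditions, subtract protein-free blanks, and compare initial rates per milligram of protein. Accept the stock if the ratio is at least 0.5.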